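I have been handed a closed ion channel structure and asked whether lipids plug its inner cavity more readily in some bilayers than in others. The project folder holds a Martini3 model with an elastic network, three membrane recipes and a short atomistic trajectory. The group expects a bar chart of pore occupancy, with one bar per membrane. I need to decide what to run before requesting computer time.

What state would those bars describe? If this cavity loses its water atomistically, my elastic-network model might still keep it wet. I could then rank the membranes confidently, although the ranking might disappear in the dry cavity. That warning rests on just one channel, so I will count cavity water at both resolutions first.

Unless I can establish that the cavity stays hydrated, I need six bars. Each membrane gets an ordinary build and a twin with the cavity water removed. In the twin, water alone feels V = ½k(R − r)² whenever its distance r from the cavity centre falls below R. Short trials will set R and k so that nothing else dries. The sphere cannot follow the protein, so both twins get backbone restraints near 1 kJ/mol/nm² and an alignment check.

I will request tens of microseconds per bar, spread over independent builds, and tally water, headgroups, tails and individual lipids. Then I will compare wet with wet and dry with dry. Since I am imposing dryness, I cannot say how often it occurs.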